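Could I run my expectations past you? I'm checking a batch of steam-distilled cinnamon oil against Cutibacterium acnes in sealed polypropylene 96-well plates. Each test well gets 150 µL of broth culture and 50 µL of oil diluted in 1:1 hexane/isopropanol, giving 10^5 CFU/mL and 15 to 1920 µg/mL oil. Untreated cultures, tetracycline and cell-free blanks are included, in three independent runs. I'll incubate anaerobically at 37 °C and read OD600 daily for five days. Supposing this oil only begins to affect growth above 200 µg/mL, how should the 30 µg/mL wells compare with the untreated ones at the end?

At 30 µg/mL the oil is far below your threshold, so by itself it should do nothing. But what else goes into that well? You're adding 50 µL of solvent in a total of 200 µL, which makes 25% by volume, or 12.5% each of isopropanol and hexane. A few percent isopropanol already inhibits many bacteria, and hexane damages membranes and will form a separate layer. Could it evaporate first? The plates are sealed, so little will escape, and the isopropanol will stay mostly in the broth.

Your untreated cultures get no solvent and the blanks have no cells, so neither control would reveal the cause. Every dose would look inhibitory, suggesting an MIC at or below 15 µg/mL. I'd switch to a concentrated stock in DMSO, keep that at 1% or less in the wells, and include a matched solvent-only growth control.

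As written, expect the 30 µg/mL wells to show little or no growth at day five while the untreated cultures turn turbid, and the solvent will be responsible.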